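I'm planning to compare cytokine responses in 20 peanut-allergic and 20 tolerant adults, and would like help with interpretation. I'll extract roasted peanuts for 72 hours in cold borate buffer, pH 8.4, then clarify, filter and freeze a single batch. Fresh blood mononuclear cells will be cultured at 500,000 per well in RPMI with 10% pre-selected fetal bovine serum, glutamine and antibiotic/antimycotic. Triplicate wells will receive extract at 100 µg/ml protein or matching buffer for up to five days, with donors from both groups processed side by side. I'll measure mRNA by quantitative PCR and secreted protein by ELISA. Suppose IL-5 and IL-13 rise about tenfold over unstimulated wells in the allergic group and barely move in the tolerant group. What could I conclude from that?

Let's imagine we reported a peanut-specific response and were wrong, even though the buffer wells were quiet. What could those wells have missed? They share the serum and medium, so background stimulation from either is covered. They cannot reveal something that arrives only with the extract, and endotoxin is the obvious candidate, since peanuts aren't sterile and filtration doesn't remove it.

Now we work forwards to see whether it could produce our result. Endotoxin mainly drives monocytes to make TNF, IL-1β, IL-6 and IL-10, and it would do that in both groups, because everyone receives the same batch. To fool us, it would have to induce IL-5 and IL-13 tenfold, and almost exclusively in allergic donors. It is a poor stimulus for those cytokines, especially IL-5. Some contamination is quite plausible and could modify the size of the response, but it is very unlikely to create this pattern. It would matter much more if we were interpreting inflammatory cytokines that rose in everybody.

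Could the extract instead be harming the cells and hiding a response in tolerant donors? We would need toxicity that selected one group, despite identical material and side-by-side handling. The strong response in allergic cultures makes that implausible. Expansion of peanut-reactive memory Th2 cells over several days explains both observations much more simply.

So we can conclude that peanut extract elicits a type 2 recall response in the allergic adults' blood cells that is weak or absent in tolerant adults, with agreement between mRNA and ELISA showing that it extends to secreted protein. Peanut-specific CD4 T cells are the likeliest source, although bulk cultures don't identify the producing cells or the allergen responsible. We also shouldn't say that tolerant people fail to recognise peanut, only that they make little IL-5 or IL-13 under these conditions.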